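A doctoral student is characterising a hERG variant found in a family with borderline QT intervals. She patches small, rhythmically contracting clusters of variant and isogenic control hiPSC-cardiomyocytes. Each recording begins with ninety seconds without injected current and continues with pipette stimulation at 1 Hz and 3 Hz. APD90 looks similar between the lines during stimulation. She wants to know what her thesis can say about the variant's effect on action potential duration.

**1. What must she analyse before concluding that duration is unaffected?**

She must analyse the opening ninety seconds. If variant channels close faster, less outward current remains late in diastole, and spontaneous beats begin more depolarised. This probably changes other channels' availability, an effect that an earlier, stimulated beat can bypass. She should average ten or more consecutive stable beats per mode for APD90, APD20, cycle length, upstroke velocity and voltage immediately before the upstroke, correcting for two APD90 tests. The most negative diastolic voltage can miss the change.

**2. Does agreement at 3 Hz strengthen a negative conclusion?**

It adds little, because clusters with long action potentials tend to lose capture, leaving similar survivors. She should report each line's captured fraction and base the paced comparison on 1 Hz.

**3. What would make prolongation confined to spontaneous beats convincing?**

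The variant should beat at least as fast as the control, or stay prolonged at overlapping cycle lengths. A slower upstroke, longer APD20 and depolarised take-off that normalises with pacing would suggest a diastolic cause. That mechanism is inferred from limited evidence, so she should measure hERG deactivation too.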